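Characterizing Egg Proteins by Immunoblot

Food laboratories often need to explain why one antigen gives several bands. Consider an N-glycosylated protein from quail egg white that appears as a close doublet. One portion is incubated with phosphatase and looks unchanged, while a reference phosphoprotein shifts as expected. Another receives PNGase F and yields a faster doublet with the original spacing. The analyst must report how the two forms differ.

Phosphatase must be tested on the deglycosylated protein before phosphorylation is rejected. Glycans may conceal the shift, or glycans or folding may protect the phosphate, however well the reference responds. Prepare four identically denatured portions, receiving neither enzyme, phosphatase, PNGase F, or PNGase F and then phosphatase. Compare the last two in adjacent lanes. Collapse into one band after both enzymes, with total signal conserved, indicates that phosphorylation probably caused the separation. This behavior is sparsely documented, so it must be checked for each protein.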